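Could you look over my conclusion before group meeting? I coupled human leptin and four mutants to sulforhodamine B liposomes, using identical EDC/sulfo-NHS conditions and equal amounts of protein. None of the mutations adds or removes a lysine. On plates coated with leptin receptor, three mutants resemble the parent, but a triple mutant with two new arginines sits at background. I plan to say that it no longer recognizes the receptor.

That statement could write off a working protein. Despite matching lysines, substitutions can erase the signal after random coupling, probably by reducing attachment or burying the binding face.

Put the same Avi-tag on all five proteins, at a terminus away from that face. Biotinylate with BirA, remove free biotin, and confirm labeling by gel shift. Load portions of one neutravidin-liposome batch, titrating from about 1–4 nM protein at 1 µM lipid, and compare at equal loading no higher than the signal peak. At the meeting, say only that this conjugate showed no detectable binding.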